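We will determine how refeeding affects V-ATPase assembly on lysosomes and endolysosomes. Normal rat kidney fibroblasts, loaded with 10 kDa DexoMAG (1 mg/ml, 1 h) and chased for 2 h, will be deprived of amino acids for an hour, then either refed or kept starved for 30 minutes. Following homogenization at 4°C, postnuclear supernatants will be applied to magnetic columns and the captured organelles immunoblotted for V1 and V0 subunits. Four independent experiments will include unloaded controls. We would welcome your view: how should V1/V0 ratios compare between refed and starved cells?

The expected result is a lower V1/V0 ratio after refeeding. In mammalian cells, amino acid withdrawal favours recruitment of cytosolic V1 onto membrane-embedded V0 on lysosomes. Restoring amino acids reactivates mTORC1 and shifts the balance back towards disassembly, and 30 minutes should be long enough to see this. Because V0 stays in the membrane, the ratio reports assembly while allowing for differences in organelle yield.

The loading schedule is worth considering, since a one-hour pulse and two-hour chase are shorter than the schedules often used to fill terminal lysosomes. It would change the interpretation if most of the DexoMAG were still in early endosomes, or if the two groups had labelled different compartments. Neither is likely. Fluid-phase dextran leaves early endosomes within tens of minutes and reaches endolysosomes and lysosomes over roughly one to two hours. The starvation and refeeding periods add another 90 minutes, so even the last dextran taken up has been inside for three and a half hours at harvest. Loading, chase and the first hour of starvation are also identical in both groups. A longer chase might shift some label from endolysosomes towards terminal lysosomes, but both belong to the population being studied.

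The schedule is therefore suitable, and the unloaded controls will show how much material sticks to the columns nonspecifically. Refed cells should give a lower V1/V0 ratio than cells kept starved, seen as less V1 for a comparable amount of V0. Expressing the refed ratio relative to its starved partner in each of the four experiments should give values below one, consistent with partial disassembly of the pump when amino acids return.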